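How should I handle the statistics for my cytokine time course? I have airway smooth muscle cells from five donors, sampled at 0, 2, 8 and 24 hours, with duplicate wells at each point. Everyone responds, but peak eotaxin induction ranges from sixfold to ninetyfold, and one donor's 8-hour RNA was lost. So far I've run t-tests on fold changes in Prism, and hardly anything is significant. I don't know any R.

Analyze on the log scale with a mixed-effects model, which Prism 8 and later can do. Your t-tests are probably failing because raw fold changes are skewed: the ninetyfold donor inflates the variance even though everyone responds.

Assuming this is qPCR, use ΔCt values, which are already on a log2 scale. Calculate reference Ct minus eotaxin Ct so that higher means more expression. This also preserves the baseline variation you lose by setting every donor to 1. Average the duplicate wells at this stage, since your n is five donors.

Make a Column table with one row per donor and one column per time, leaving the lost sample blank. Choose one-way ANOVA (or mixed model), specify that each row is matched, and use the Geisser-Greenhouse correction. Prism will fit the mixed model and retain that donor's other three values. Then use Dunnett's test to compare each time with 0 hours, and check the residual QQ plot for anything badly out of line.

If you have unstimulated wells at every time, use a two-way model with treatment and time both matched, followed by Šídák comparisons at each time. That separates the cytokine effect from drift in culture. A paired t-test on ΔCt is also fine for a single time point chosen in advance, but picking each donor's peak biases the result. Avoid the Wilcoxon test, because with five pairs its two-sided P value cannot fall below 0.0625.

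Plot each donor as a connected line on a log axis, and report geometric mean fold changes with 95% confidence intervals. To get these, raise 2 to the power of the mean difference and its limits, checking that Prism subtracted baseline from the later time. A difference of 4, with limits of 2 to 6, becomes 16-fold, with limits of 4 to 64.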